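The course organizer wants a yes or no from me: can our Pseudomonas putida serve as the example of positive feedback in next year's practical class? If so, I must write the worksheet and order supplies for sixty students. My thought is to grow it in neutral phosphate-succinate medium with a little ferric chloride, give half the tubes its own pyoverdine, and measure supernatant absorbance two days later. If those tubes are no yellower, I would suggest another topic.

My verdict depends on the untreated tubes staying pale, so I need to think about the iron. In strain GB-1 in this medium, 2 µM FeCl3 induces pyoverdine, and the controls outstrip cultures given 10 µM. Fresh 2 µM FeSO4 keeps the background negligible, and a 1 µM addition then brings tens of micromolar. With ferric chloride alone, I could reject a perfectly good practical.

That is established for GB-1, so I will assume that the salt could matter for our teaching strain. My trial gets unsupplemented triplicates with no iron and with 2 µM of each salt, plus 1 and 10 µM pyoverdine on both salts. The ferrous stock will be made and filtered just before use, and iron will go in last. After two days of shaking, I will read OD600 and supernatant A400, convert with ε = 19,000 M⁻¹ cm⁻¹, and subtract what I supplied.

I expect the ferrous controls to be the well-grown, pale ones. A clear rise above them earns a yes, and the worksheet will specify 2 µM FeSO4 prepared on the day of the class.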